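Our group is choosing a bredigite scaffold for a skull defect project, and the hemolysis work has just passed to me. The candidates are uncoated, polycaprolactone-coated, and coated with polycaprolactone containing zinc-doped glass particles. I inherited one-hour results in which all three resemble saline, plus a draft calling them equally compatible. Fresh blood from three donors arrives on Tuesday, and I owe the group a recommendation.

Above all, I must add a 24-hour incubation with its own controls beside a repeat of the one-hour test. Bredigite goes on exchanging ions long after the first hour. By the next day, one candidate might have destroyed a sizable fraction of the cells while another has spared nearly all, and the inherited numbers would look the same.

For each donor, candidate and duration, I'll fill three tubes. My provisional loading is 90 mg in 0.9 mL of 1% washed erythrocytes in sterile PBS, at 37 °C. Tuesday's controls cannot describe Wednesday's cells, so each duration gets saline tubes, water-lysed tubes and scaffold blanks without cells.

I'll spin twice, read 541 nm minus 700 nm, and subtract the blank. The percentage lysed is then 100 × (A_scaffold − A_saline)/(A_water − A_saline). Appreciable lysis in overnight saline means starting again with fresher blood.

My recommendation will show both readings and rest on Wednesday's. The precedent is thin, and tubes lacking plasma or flow are probably harsher than a skull defect, so I won't claim to have predicted harm in animals.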